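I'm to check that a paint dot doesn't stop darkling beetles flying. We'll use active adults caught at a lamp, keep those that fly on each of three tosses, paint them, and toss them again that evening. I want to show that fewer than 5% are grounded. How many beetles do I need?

The number depends on whether one simple test will draw out the response, since an omitted cue can conceal it. A compound can spare stem-cell-derived vessels in plain medium yet abolish them when growth factors are added. Dormant darkling beetles can similarly ignore tossing but fly from a wet tile, probably because only the wetness motivates them.

For that to trouble me, tossing would have to be an inadequate prompt. But mine are active, and each qualifies by answering that very prompt the same evening.

So tossing will do, with the ordinary calculation. I'll paint 60 and test them singly. If all fly, the upper 95% confidence limit on grounding is about 3/60, or 5%.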